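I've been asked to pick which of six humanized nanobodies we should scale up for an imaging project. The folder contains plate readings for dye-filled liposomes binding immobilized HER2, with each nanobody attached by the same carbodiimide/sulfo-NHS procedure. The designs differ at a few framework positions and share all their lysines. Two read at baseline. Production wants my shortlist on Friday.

I can't discard those two yet. Despite matching lysines, framework changes could reduce coupling or turn the binding loops toward the membrane, making a working nanobody look dead. I'll give the parent and all six a C-terminal Avi-tag, biotinylate with BirA, clear the free biotin and verify labeling. Then I'll compare them on one stock of neutravidin liposomes, equally loaded and not beyond the titration peak. If Friday leaves no time for recloning, I'll base the shortlist on BLI with the uncoupled nanobodies.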